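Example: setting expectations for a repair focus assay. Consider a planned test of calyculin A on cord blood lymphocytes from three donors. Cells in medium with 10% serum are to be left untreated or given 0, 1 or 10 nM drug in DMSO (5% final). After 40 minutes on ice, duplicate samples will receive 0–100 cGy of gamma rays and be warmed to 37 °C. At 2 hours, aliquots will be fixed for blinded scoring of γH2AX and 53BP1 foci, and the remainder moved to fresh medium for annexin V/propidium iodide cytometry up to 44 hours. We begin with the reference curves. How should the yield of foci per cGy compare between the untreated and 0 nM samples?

Your two reference samples differ only in DMSO, so its amount is the place to start. At 5% by volume, it is about 0.7 M, and it crosses membranes readily enough to equilibrate during 40 minutes, even on ice. It will therefore surround the DNA during irradiation.

Roughly two-thirds of gamma-ray DNA breakage comes indirectly from water radicals, chiefly hydroxyl radicals. DMSO reacts with these at about 7 × 10⁹ per molar per second, giving a scavenging rate near 5 × 10⁹ per second. The cell's own scavengers manage roughly several times 10⁸ per second, so radical lifetime falls around tenfold, and many radicals that would have reached DNA are intercepted. The scavenger cannot run out, since 1 Gy generates only about 0.3 µM hydroxyl radicals. Direct ionisation and radicals formed right beside the DNA will still cause breaks. By comparison, 0.1% DMSO is 14 mM and adds only about 10⁸ per second, which would offer little protection.

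The solvent could also alter foci independently of radiation, since two hours in 5% DMSO at 37 °C may disturb chromatin, repair or viability. Your 0 cGy samples will reveal any background shift, and the later annexin readings will show toxicity. However, a background shift changes the intercept, and cancelling the protection would require nearly twice as many visible foci per initial break, which is unlikely.

Expect the 0 nM samples to give clearly fewer foci per cGy than the untreated samples, for both γH2AX and 53BP1. Both curves should be approximately linear, with the solvent slope at, as a rough estimate, half to two-thirds of the untreated slope. If untreated cells gave 0.10 foci per cell per cGy, that would mean about 0.05–0.07. Compare calyculin A only with the matched 0 nM curve, and if you want its effect in unprotected cells, reduce DMSO to 0.1% or less in all the solvent-containing samples.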